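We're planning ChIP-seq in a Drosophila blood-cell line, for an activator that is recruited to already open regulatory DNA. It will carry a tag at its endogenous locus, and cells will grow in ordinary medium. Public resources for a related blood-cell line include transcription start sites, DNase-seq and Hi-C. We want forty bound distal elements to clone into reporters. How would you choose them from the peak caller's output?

Overexpression can drive a tagged protein onto unnatural sites, but tagging the endogenous gene spares you that. The harder matter is that you'll be committing bench work to hits defined by a score. However strict, a score says only that a signal is unlikely under the assumed background. Hits can meet that standard and still vanish when measured another way, which makes any that contradict the known biology worth doubting.

For your activator, those are peaks in closed chromatin. With similar factors, they can make up a quarter or more of a list called below 1% FDR, and they are mostly distal and rarely confirmed. The cause is unknown, so in your fly cells this is a suspicion. If it holds, choosing distal peaks would concentrate the bad calls and waste constructs.

I would call against input, remove routine artifacts, and provisionally keep only peaks whose top 250 bp overlaps a DNase-sensitive region in the related line. A map from a close relative is usually a reasonable starting point.

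Before cloning, settle the question by qPCR on two independent ChIPs. Sample 10 to 15 regions at random from each of three classes: open peaks, closed peaks, and open regions with no peak. Call a region bound at twofold over the mean of two negative loci, after normalizing to input. If closed peaks frequently qualify, rethink the map or the filter. If only open peaks commonly qualify, draw all forty elements from the distal members of that class.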